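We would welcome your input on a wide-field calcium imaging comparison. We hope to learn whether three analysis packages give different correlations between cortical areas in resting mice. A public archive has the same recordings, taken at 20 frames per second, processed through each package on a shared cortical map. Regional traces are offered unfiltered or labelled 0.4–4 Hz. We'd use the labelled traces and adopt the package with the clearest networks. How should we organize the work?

Start by verifying the band, because correlations can change with the frequencies retained. In ABIDE I fMRI, NIAK's "filtered" regional series without global signal regression were never band-passed and duplicate its unfiltered ones, while the other pipelines' series are filtered. Your archive needs its own test, since an equivalent error would make you choose a package partly for its bandwidth.

1. For a few mice, subtract each package's unfiltered traces from its labelled ones. A maximum absolute difference of zero means nothing changed.

2. Plot both spectra at 20 Hz sampling to see whether either was filtered. Look for a sharp edge above 4 Hz, beyond the calcium signal's natural decline.

3. If only labelled traces have that edge in every package, use them. Otherwise, confirm across mice. Use filtered traces throughout if both variants are filtered, and unfiltered traces throughout if neither is. To recover your band, first try one common filter.

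4. Measure package differences before and after matching, since filtering could matter greatly at this frame rate.

Choose your package from the matched results.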